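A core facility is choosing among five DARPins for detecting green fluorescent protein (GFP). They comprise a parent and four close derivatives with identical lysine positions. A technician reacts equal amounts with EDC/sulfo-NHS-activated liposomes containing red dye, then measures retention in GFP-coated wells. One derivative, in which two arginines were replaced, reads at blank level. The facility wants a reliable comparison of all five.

Attach all five through one defined site before judging any of them.

Question 1. How is that comparison carried out?

Answer. Express each DARPin, parent included, with the same Avi-tag on a terminus distant from its GFP-binding surface. Treat 100 µM protein with BirA in 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours, then thoroughly remove unincorporated biotin. Verify almost complete modification by an SDS-PAGE shift, adding neutravidin in threefold excess once the boiled sample has cooled.

Prepare and purify one lot of streptavidin-coupled liposomes, and preincubate a share with each DARPin. Titrate from roughly 1–4 nM protein with 1 µM total lipid. Because surplus protein can depress the reading, use the same molar loading for all five, at or under the peak. Measure each on blocker-only wells as well, to reveal changes in nonspecific binding.

Question 2. Why were equal input and identical lysines not enough?

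Answer. Neither controls what ends up displayed. Other substitutions, perhaps especially those involving arginine, probably shift lysine reactivity or the way a protein approaches the membrane. Less may attach, or it may attach with its binding surface covered, so a good binder can read as blank. Raising the input may not help. This explanation is unconfirmed and draws on a single protein family, which makes the blank a possible artifact that needs testing.

Question 3. What can be learned from the original conjugates?

Answer. Compare size and zeta potential before and after coupling, quantify attached protein, and try capture with a polyclonal antibody against the DARPins. Poor capture points to low loading. Good capture without GFP binding fits either misorientation or true loss. The tagged comparison can distinguish these, as can SPR or BLI on free protein, which is also needed for affinity because liposomes report avidity. Meanwhile, record only that the conjugate gave no detectable binding.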